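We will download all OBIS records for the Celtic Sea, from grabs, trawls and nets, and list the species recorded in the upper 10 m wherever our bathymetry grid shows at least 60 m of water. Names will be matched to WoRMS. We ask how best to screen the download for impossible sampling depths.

Review: Synonyms could inflate the list, but WoRMS matching deals with them. Screening usually means comparing two imperfect numbers, which can condemn sound observations wherever the two should be equal. That is probably why deleting records deeper than their seafloor pixel can remove about half of those with depths, largely on the shelf. Experience is mixed, so anyone using the bottom samples should measure that loss and report it apart from a coarse contour check.

Your grabs and trawls may well suffer it. However, every record eligible for your list lies at least 50 m above its pixel, so none can be deleted. Apply the ordinary pixel filter, select the upper 10 m, and compile the list, which will be the same however many bottom samples go.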